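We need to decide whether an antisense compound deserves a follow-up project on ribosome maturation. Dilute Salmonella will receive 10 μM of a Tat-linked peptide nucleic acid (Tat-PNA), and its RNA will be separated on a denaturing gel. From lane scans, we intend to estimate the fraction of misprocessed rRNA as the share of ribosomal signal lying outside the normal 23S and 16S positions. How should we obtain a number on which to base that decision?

A band's position reports mobility, which depends on bound molecules as well as RNA length. We can therefore write:

Observed displacement = displacement from altered length + displacement from the state of the extracted sample.

Subtracting a water control isolates the first term only if the second is equal in both lanes. With hot formamide, that assumption is unsafe. Salmonella treated with Tat-PNA gives markedly shifted 23S and 16S bands despite column cleanup, whereas water and free Tat samples run normally. The same treatment gives normal bands after extraction with lysozyme and RLT buffer. Scrambled conjugate behaves like the targeting one. Your estimate would thus count an extraction-dependent shift as misprocessing.

It follows that the correction belongs at the bench. Pellet RNAprotect-stabilized cells and incubate them in TE, pH 8.0, with 0.5 mg/ml lysozyme for 5 minutes at room temperature. Add 3.5 volumes of RLT and ethanol to 60%, then purify on miRNeasy columns. Run targeting, scrambled, free Tat and water samples together.

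Calculate the displaced fraction from these lanes, expecting normal band positions. Pursue ribosome maturation only if the targeting conjugate still exceeds its controls in this RNA.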